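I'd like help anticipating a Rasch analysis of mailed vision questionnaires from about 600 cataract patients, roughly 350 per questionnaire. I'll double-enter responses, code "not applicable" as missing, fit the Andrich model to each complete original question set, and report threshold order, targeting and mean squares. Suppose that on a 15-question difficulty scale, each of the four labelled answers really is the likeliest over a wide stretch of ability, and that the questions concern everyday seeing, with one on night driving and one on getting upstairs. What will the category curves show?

I picture a patient at home with the form, recalling ordinary tasks and choosing among four answers. Her cataract will not change while she fills it in, and time in the post cannot alter what she ticked. By supposition, each answer is the natural choice over a wide range of ability, which is what ordered, well-separated Andrich thresholds describe.

Then she reaches the stairs question and perhaps thinks about her knees, while night driving brings glare to mind. Those two questions could misfit, and because all fifteen share one set of thresholds, I wonder whether they could pull them out of order. They would have to drain a middle category enough to close a gap of, roughly, a logit or more. Yet they supply at most about 13% of the responses, and the other thirteen questions anchor the structure. Even fairly all-or-nothing answers on both should only narrow the spacing.

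If she has given up driving, she may tick "not applicable", so that question loses some of the people with the worst sight. That makes its location less certain, but coding the answer as missing avoids piling false responses into an extreme category. With up to about 5,250 responses informing three thresholds, each category should be adequately represented even if the sample leans towards mild difficulty.

I expect four distinct curves in the labelled order. The two end categories will dominate at the extremes, and each middle category will have its own clear peak above the others, with three ordered, well-spaced crossings. The same pattern will shift along the ability axis for each question. Night driving or stairs may show raised mean squares, and targeting may be imperfect, but neither should disorder the thresholds or give a reason to collapse categories.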